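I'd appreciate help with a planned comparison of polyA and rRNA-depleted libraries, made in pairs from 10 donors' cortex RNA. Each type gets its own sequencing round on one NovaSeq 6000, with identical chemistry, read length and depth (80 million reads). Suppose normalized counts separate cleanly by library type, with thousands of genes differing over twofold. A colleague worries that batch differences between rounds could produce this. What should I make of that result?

Each pair of libraries shares a donor and an RNA sample, so those influences largely cancel. Sequencing round does not, because it coincides exactly with library type, and no statistical correction can separate the two. The question is how large a round effect could plausibly be.

Runs on one instrument with the same chemistry and read length differ slightly in base quality, duplication and fragment-length preference. For adequately expressed genes, this typically shifts counts by a few percent, as a rough figure. Shifting thousands of genes over twofold would require a gross failure, which should be evident in the run metrics.

Library chemistry readily produces changes that large. PolyA selection loses most non-polyadenylated RNAs and under-represents long transcripts when RNA is partly degraded. Ribosomal depletion retains these, along with unspliced RNA, which is abundant in cortex. Equal depth therefore does not give equal exonic depth. Normalization removes that overall scale difference, but the counts remain relative, so a higher value need not mean better absolute recovery.

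The separation should be read as a real effect of library preparation, with sequencing round a minor contributor. The depleted libraries should show more intronic reads and more replication-dependent histone and non-polyadenylated noncoding transcripts, while the polyA libraries should show a higher exonic fraction and more 3′ bias. Pooling both types across runs would remove the formal confound if convenient, but the conclusion does not depend on it.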